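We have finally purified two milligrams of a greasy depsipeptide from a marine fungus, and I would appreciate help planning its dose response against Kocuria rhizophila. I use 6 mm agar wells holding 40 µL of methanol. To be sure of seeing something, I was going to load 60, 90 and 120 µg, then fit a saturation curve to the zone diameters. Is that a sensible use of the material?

Extend the series far downward, because all three loadings could be blank even if the compound is active. A hydrophobic peptide may give its widest zone at a few micrograms and none at ten times as much. Evidence for this is narrow, and its cause and frequency are unknown, so establish your own compound's range.

1. Start with 0.04, 0.4, 4, 40 and 120 µg, each in 40 µL, plus a solvent control. Record the concentrations, which span 0.001 to 3 mg/mL.
2. Fill in doubling steps around the best dose and toward both limits, particularly between the last active dose and any blank above it. Space wells for the biggest pilot zone plus a margin.
3. Repeat any high-dose blank beside an active dilution of that stock. If only the dilution inhibits, neither spoiled stock nor an insensitive lawn explains the blank.
4. Graph all doses and state the lowest active, best and highest active ones.

Never force a saturation curve through a decline. If diameters climb steadily, analyze them conventionally within the tested range.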